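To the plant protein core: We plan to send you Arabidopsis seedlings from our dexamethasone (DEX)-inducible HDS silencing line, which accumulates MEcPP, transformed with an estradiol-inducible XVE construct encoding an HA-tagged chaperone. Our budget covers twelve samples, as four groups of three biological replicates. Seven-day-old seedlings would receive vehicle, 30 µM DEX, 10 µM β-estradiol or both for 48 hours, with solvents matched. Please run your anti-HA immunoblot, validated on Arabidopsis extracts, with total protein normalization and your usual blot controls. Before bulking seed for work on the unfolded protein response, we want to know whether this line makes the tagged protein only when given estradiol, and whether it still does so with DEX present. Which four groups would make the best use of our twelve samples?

Your two questions each call for particular comparisons. To see whether the protein appears only with estradiol, I need vehicle to reveal leakiness, DEX alone to reveal unintended induction, and estradiol alone to show that the construct works. To see whether induction survives DEX, I need both compounds beside estradiol alone. That accounts for all four groups, so anything else would have to be worth displacing one.

The strongest candidate would be another estradiol dose or an earlier harvest. XVE output generally levels off at low micromolar concentrations, so I expect 10 µM to give close to full induction and a higher dose to add little. The transcript may be past its maximum by 48 hours, but I would expect the accumulated protein to remain readily detectable. Since you need to know whether it is there under your working conditions, finding its best hour would not change your decision.

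Direct crosstalk seems unlikely, because XVE uses an estrogen receptor domain that should not respond to DEX, and it binds its own LexA operators. An indirect effect is more plausible, since HDS silencing and MEcPP accumulation could alter protein synthesis or turnover. Your combined treatment would reveal any substantial loss of the chaperone from that cause. MEcPP may also raise native chaperones, but they lack the HA tag and should not register on this blot.

I also see no need to spend a group on untransformed seedlings, because the assay is validated on Arabidopsis extracts and comes with our usual controls. Matched solvents remove the vehicle as an explanation for differences, and total protein normalization avoids relying on a housekeeping protein that stress might shift. Three biological replicates could miss a modest change in abundance, but should be enough to distinguish clear induction from no detectable expression.

I am confident that the design answers what you need to know before bulking seed. Please send vehicle, 30 µM DEX, 10 µM β-estradiol and both together, with three biological replicates each at 48 hours, as you proposed.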